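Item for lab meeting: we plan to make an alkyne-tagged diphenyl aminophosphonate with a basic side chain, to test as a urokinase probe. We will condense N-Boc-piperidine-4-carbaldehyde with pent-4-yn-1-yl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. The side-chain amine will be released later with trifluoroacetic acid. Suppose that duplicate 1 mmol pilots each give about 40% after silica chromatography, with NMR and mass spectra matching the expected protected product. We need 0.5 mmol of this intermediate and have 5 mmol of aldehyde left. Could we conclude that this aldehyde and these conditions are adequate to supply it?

We start with the arithmetic. Two 1 mmol pilots at about 40% have already given us roughly 0.8 mmol, less whatever went into analysis, against a need of 0.5 mmol. The remaining 5 mmol of aldehyde would give about 2 mmol more, and even a fall to 10% would meet the target from that stock alone. So the question is whether anything could make the pilot material other than what we think it is.

Copper is there as a Lewis acid, but it can also couple terminal alkynes, or add them to imines, and phosphite can reduce it to the copper(I) that favours such chemistry. We have no added amine base to encourage that, and either reaction would change the mass and remove the alkyne proton. Our spectra match the intended product. The triflate can also release a little triflic acid, which could strip the Boc group, while moisture and silica could hydrolyse the phenyl esters. Again, we isolated the protected diphenyl ester, so any such losses are already counted in the 40%. Phenol released from the phosphite could follow us through the column and inflate the weight, but enough to erase our margin would be obvious in the aromatic integrals.

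We might worry about heat or mixing on scale-up, but we need no scale-up, since we can simply repeat the 1 mmol reaction. Looking ahead, trifluoroacetic acid should remove Boc while leaving the primary alkyl carbamate, the alkyne and the diphenyl phosphonate intact. The product will be racemic, and whether the piperidine suits the urokinase pocket is open, but those are matters for the probe test and do not affect supply.

We can conclude that this aldehyde and these conditions are adequate, with very little risk of running short. We go ahead as planned, using the pilot material first.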